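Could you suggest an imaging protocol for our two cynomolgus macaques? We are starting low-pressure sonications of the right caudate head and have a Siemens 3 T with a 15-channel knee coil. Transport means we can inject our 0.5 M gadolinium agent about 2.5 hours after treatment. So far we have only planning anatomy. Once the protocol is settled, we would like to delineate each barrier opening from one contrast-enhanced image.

Build the session around T1-SPACE, the T1-weighted 3D turbo spin echo with variable refocusing angles. Your openings may barely show on MPRAGE, and changing to FLASH leaves contrast-filled vessels looking like leaks. SPACE removes much of that moving blood signal.

1. Collect MPRAGE for registration before injecting.
2. Load the vendor's T1 preset and enter TR 700 ms, TE about 6.4 ms, 0.5 mm isotropic voxels and a 128 × 128 × 96 mm field of view.
3. Give 0.2 mL/kg of your agent. Scan repeatedly in a pilot to choose a delay, then hold all timings steady.
4. Align the result with the anatomy and mark enhancement throughout the beam path, including the putamen.
5. Exclude sluggish veins and choroid plexus using three orthogonal views, and make sure the left side is clear.

Support for this choice is mainly visual, and not every group sees a benefit. Add a gradient echo scan initially, swapping which runs first, and compare (target mean − mirrored mean) / noise standard deviation.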